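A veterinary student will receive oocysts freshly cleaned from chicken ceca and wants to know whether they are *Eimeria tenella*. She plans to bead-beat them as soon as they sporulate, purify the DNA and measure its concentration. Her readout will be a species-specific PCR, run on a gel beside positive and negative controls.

**1. When does prompt extraction cause trouble?**

In nuclear shotgun sequencing, it can cost about 90% of the depth obtainable after five weeks of agitation in 2% w/v potassium dichromate at 21 °C, despite good DNA yields. Whether storage removes foreign DNA or eases breakage is undecided.

**2. Which detail settles this case?**

She is using species-specific PCR. The primers find their target even when parasite DNA is a small minority, so fresh material suffices.

**3. What should she do?**

She should extract on schedule and run the PCR with her controls.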